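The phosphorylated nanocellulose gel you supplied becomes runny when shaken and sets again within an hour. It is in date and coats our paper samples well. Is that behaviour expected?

Yes, that is normal, and you can carry on using it. The gel is thixotropic: shaking breaks up the loose network of nanocellulose particles, which rebuilds at rest. This helps it spread easily and then stay put on the paper.

For consistent coat weights, mix it the same way each time and apply it after the same short wait. Stirring traps fewer bubbles than shaking. Between uses, keep it tightly closed, store it as labelled and don't let it freeze.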